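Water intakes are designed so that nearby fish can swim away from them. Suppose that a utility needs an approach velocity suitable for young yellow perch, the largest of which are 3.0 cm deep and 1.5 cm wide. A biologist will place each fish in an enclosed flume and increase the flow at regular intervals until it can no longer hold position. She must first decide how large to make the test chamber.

Choose the chamber by the fraction, b, of its cross-section that the largest fish occupies. A square chamber needs a side of √(π × depth × width / 4b). Use b = 0.02 for design values, giving 14 cm after rounding up, and stay below 0.05 if resources are limited.

The traditional allowance of 0.10 is too generous. Near it, uneven flow and altered swimming can depress critical speed by over a fifth despite ample tail room, and most of that error survives the standard correction. Evidence is limited to juvenile carp, and 0.05 is unproven, so check compact chambers against one near 0.02.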